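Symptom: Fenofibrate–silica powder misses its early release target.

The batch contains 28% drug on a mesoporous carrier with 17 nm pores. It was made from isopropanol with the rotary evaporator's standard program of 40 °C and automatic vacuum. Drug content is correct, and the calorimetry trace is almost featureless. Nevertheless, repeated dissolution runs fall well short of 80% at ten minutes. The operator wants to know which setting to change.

The usual first response is to add more silica. That dilutes the product and leaves the likely cause in place, so raise the evaporation temperature before lowering the loading.

Likely cause: Solvent boiling under vacuum stays cool, even in a hotter bath. It probably saturates before the fenofibrate has entered the pores, leaving some crystals and markedly slower release. A flat calorimetry trace does not exclude this.

Remedy: Remake the batch with the system vented, turning at about 50 rpm, and let the solvent boil at atmospheric pressure. Wait until all visible liquid has gone before drying for 30 minutes below 10 mbar. Measure residual solvent.

Solvent is a smaller influence, although ethyl acetate, boiling at 77 °C, is preferable. Isopropanol tends to leave more crystals, and powder from boiling acetone can deteriorate on keeping.

Verification: Run non-sink dissolution for two hours, watching for precipitation. Pair X-ray diffraction with calorimetry on new and aged samples. Support for this remedy is limited to one silica at bench scale, so test the original batch alongside.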